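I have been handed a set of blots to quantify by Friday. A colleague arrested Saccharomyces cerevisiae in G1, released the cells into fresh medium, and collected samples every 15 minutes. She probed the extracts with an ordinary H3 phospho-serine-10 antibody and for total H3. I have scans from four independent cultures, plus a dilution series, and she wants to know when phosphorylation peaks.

Could this antibody be overlooking anything? With EGF-treated human fibroblasts, I would add a peptide-validated H3K9me2S10ph probe, because the rise can sit beside dimethylated lysine 9, where many ordinary antibodies fail. Reports on that are mixed, so I would compare both probes there.

But these samples are budding yeast, which lacks that lysine 9 methylation system. Her antibody will do. I will check linearity against the dilution series, divide S10ph by total H3, scale to the mean G1 value, and find the peak in each culture.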